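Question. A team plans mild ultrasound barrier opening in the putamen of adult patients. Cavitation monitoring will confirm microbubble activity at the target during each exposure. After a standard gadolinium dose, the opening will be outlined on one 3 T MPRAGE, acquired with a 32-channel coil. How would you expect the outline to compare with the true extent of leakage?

Model answer. One might first fear that the human skull will block the beam, but cavitation monitoring will show whether enough sound arrives to drive the bubbles.

The harder problem is that a weak addition must be recognised against large natural differences in brightness, while the added substance also remains in nearby channels. In such measurements the faintest margins tend to vanish, and the channels supply false positives.

MPRAGE is designed to emphasise tissue differences, so slightly enhanced putamen may resemble adjacent white matter. The outline will probably be too small, and a patchy opening could be recorded as a failure. Changing to FLASH addresses only the background, since vessels containing gadolinium stay bright and may be outlined too.

The team should acquire T1-weighted 3D variable-flip-angle turbo spin echo, known as T1-SPACE, which also attenuates flowing blood and so helps distinguish leaked from circulating agent. TR 700 ms and TE about 6.4 ms are starting values from macaques. The advantage is unquantified and not seen everywhere, so they should run both sequences initially, alternating the order. They should confirm dark large vessels on SPACE and compare contrast-to-noise, calculated as target mean minus mirrored mean, divided by the noise standard deviation.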